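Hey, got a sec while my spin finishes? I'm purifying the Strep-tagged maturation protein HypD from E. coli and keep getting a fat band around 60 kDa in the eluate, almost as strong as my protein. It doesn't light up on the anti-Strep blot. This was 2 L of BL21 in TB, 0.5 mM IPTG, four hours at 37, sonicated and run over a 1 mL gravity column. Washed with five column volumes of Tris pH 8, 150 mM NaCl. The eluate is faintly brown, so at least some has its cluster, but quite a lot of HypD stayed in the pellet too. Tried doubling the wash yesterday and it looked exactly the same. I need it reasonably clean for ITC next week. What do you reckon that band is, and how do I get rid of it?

That's most likely GroEL. It runs at about 60 kDa, and with so much HypD in the pellet, it's probably holding partly folded HypD, which explains why more washing did nothing.

For today's prep, wash the loaded column with 10 to 20 volumes of your buffer plus 5 mM ATP, 10 mM MgCl2 and 100 mM KCl, readjusted to pH 8. Do it at room temperature with a couple of ten minute pauses so GroEL can cycle, then rinse with five volumes of plain buffer and elute. Run the ATP wash on a gel, since finding the band there pretty much settles it. You may lose some HypD that was never properly folded.

The lasting fix is gentler expression, so I'd start another culture now. Cool to 18 °C before inducing with 0.1 mM IPTG overnight, and add about 0.2 mM ferric ammonium citrate and 0.5 mM cysteine to help cluster loading. Sonicate in short bursts on ice and use degassed buffers, working anaerobically if you can.

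Finish on a Superdex 200 or similar. GroEL is about 800 kDa assembled, so it elutes near the void, well ahead of HypD at roughly 42 kDa. This is also your fallback if ATP doesn't shift it. If the band survives both, cut it out for MS. If HypD stays poorly soluble, try coexpressing its partner HypC, provided that isn't your titrant.

Run the sizing column in your ITC buffer and put the binding partner in the same batch, which removes ATP and desthiobiotin and avoids mismatch heats. Choose TCEP over DTT if you need a reductant, and pool fractions with the best A420 to A280 ratio, because cluster-free protein can skew your stoichiometry.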